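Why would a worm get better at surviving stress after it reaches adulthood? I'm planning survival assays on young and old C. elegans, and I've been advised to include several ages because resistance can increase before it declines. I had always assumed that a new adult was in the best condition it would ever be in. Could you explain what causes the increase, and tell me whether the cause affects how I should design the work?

The cause is unsettled, but your design doesn't depend on it. In N2 worms aged at 20°C on FUdR, resistance on juglone plates peaks near day 3, and day 1 adults fare worse than day 12 adults. Comparing only days 1 and 12 therefore misses the decline.

Survival reflects both how much chemical gets in and how well the animal copes. One untested idea is that a newly molted cuticle or faster feeding gives day 1 adults a larger dose. Defenses may also really strengthen, since an early rise in peroxide resistance persists when feeding is impaired and requires SKN-1 and autophagy.

For either cause, stagger cohorts to reach days 1, 3, 5, 8 and 12 together. Test them in parallel on juglone, paraquat and 37°C heat, using at least three biological replicates of 20 per age. Results differ between labs, so run this pilot under your own conditions. With the culture conditions above, expect day 3 to lead on the oxidants and day 1 to hold for heat. Take each assay's best age as its young control, and measure the old worms' loss from there.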